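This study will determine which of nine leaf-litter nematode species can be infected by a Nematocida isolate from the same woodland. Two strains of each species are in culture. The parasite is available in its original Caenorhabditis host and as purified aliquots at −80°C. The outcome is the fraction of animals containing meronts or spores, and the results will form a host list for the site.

No species will be classified as negative until it has been exposed to never-frozen spores on their day of purification. Frozen preparations can lose infectivity for marginal hosts yet still infect the original host, so a successful control will not waive this requirement.

Each of three rounds will use a new, filtered, counted preparation, divided equally among strains at standard and higher doses, with permissive and spore-free controls. Animals kept at 23°C will be scored at about 72 hours, and negatives again at 120 hours. Spore age and storage history will accompany all counts.

Infection from either fresh or frozen spores will establish susceptibility. Species infected by fresh spores but not frozen ones will be classed as weakly susceptible. Zero infections among n freshly exposed animals will be reported as no infection detected under these conditions, with an inoculum-specific 95% upper bound of about 3/n.

Because the storage effect has little evidence behind it, we will also retest one preparation after storage, using unchanged doses and strains, including its least susceptible host.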